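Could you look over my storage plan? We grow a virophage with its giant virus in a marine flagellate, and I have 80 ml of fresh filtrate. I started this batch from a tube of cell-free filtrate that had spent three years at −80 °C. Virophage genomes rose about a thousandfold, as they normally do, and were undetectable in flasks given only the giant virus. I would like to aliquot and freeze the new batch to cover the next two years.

Freezing filtrate is the standard approach, and its weakness is that some virophages may not survive it. Mavirus-like particles reportedly lose infectivity, although the evidence is limited. For those, you would let the virophage integrate into a host without inducible virophages, freeze cloned carriers, and recover particles by adding the giant virus.

Your batch, however, grew normally from free particles that had been frozen longer than you now require. The negative flasks show that the virophage did not come from the host or helper stock. Your isolate tolerates freezing, so go ahead.

Dispense single-use aliquots, matching the medium, tubes and freezing procedure used for the old stock, and store them at −80 °C. Keep a little at 4 °C until you have thawed one new aliquot and confirmed multiplication with the giant virus, including your usual helper-only control. Use that test to set your working dose, since genome counts can exceed infectious counts. Maintain the host and helper as you already do. There is no need to build carrier lines.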